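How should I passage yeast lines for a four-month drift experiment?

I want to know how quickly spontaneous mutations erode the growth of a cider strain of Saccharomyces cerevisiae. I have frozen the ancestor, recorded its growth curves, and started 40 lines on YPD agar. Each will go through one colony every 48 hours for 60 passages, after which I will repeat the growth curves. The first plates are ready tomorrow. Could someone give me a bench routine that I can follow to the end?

Most people would choose a random colony, touch its middle with a toothpick, and restreak. That randomizes the colony, but the cells still come from one small habitat. The starved center is thought to favor stress survival, and the expanding rim fast growth, so sixty touches in the same place can amount to sixty rounds of selection. Center picking tends to give slower, hardier lines and exaggerates the loss of growth. Edge picking understates it.

Propagate from the whole colony, mixed. Steps 2 and 3 matter most.

1. Put a dot on each plate before inoculating it, and later take the isolated colony nearest the dot.
2. At 48 hours, lift all of that colony, rim included, without touching its neighbors.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain, so that every living cell has the same chance of founding the next colony. Check under a microscope if your strain flocculates.
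4. Streak or spread promptly, using a dilution that you have already found gives well-separated colonies.
5. Every so often, plate dilutions to count viable cells per colony, N. A passage is about log₂N generations, and you should report change per generation.

Faster mutants will still gain while each colony grows. To gauge this, simulate growth to your N, draw one random founder, and repeat for 60 passages, with and without mutations affecting growth. Compare mean fitness, variance among lines, and the fraction of lines beating the ancestor with your data. Several combinations of mutation rate and beneficial fraction may fit, so report the range and count mutations by sequencing.

The evidence for the position effect comes from E. coli, and its size in yeast is unknown. You can check by carrying extra center-picked and edge-picked lines and comparing their growth and heat survival.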